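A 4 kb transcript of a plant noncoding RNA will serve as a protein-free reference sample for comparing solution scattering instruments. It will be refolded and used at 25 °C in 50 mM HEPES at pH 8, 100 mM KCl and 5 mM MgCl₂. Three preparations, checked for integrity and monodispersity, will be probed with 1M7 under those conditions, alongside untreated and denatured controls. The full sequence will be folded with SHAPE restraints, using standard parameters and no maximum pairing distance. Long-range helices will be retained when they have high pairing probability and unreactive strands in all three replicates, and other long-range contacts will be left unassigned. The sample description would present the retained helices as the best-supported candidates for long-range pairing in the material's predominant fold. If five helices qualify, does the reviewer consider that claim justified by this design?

SHAPE reports whether a nucleotide is flexible, without identifying its pairing partner. An unreactive strand could be paired locally, paired at a distance or held in a tertiary contact, and a 4 kb sequence offers many alternatives. All three replicates also pass through the same energy model, so a systematic error in that model would recur in each. Some of the five helices could therefore be wrong despite their high calculated probabilities.

That would defeat a claim that the helices had been demonstrated, but the description offers them as the best-supported candidates. The selection suits that wording. High pairing probability means that competing arrangements score worse, low reactivity means that the data are compatible with pairing, and replication removes accidents of one preparation. Folding the whole sequence without a distance limit lets local and distant partners compete, while leaving other contacts unassigned avoids implying that they are absent.

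Is the probed RNA representative of the material that users will measure? Temperature, pH, potassium and magnesium all match the conditions of use. The fold inside a plant, with proteins bound, is irrelevant to a protein-free scattering reference. Fragments or dimers could mislead, particularly if pairing between molecules were read as pairing within one, but the integrity and monodispersity checks make that a small risk. The untreated and denatured controls account for background and nucleotide-dependent differences in signal.

A monodisperse RNA can still occupy several conformations, whose reactivities are averaged. However, strands that were open in much of the population would tend to react and fail the filter, and the description makes no claim of a unique fold. Testing partners by compensatory mutation would take substantial work without improving the instrument comparison, which depends on reproducible material even if a proposed helix is mistaken.

The reviewer is more confident in the selection procedure than in any individual helix, and the wording reflects that distinction. The claim is justified as written, and the work should proceed as designed.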